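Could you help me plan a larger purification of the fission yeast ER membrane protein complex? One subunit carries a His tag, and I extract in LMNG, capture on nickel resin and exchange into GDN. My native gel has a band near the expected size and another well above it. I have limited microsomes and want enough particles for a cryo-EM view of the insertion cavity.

The upper band may contain two complexes that joined in detergent. Check its composition, and consider whether it could be a native assembly worth preserving. If it is artificial, preventing it will waste less protein than fractionating it away.

Split a small batch of microsomes. Give one half 200 mM arginine, with the pH corrected, ahead of the LMNG, and maintain that level until the protein is off the nickel resin. Process the other half as usual. Keep both cold and run both sizing columns without arginine.

This approach comes from Strep-tagged mitochondrial SAM, so your target and resin are untested adaptations. Use no EDTA or desthiobiotin, wash with 20 mM imidazole, and elute with 300 mM. Arginine can weaken nickel binding, so examine the flow-through and washes. If much protein escapes, lower the wash imidazole, reduce the arginine or change tags.

Scale up only if blue-native PAGE after concentration shows a shift toward the lower band and SDS-PAGE shows every subunit. Otherwise, shortlist other additives by thermal unfolding and aggregation, and repeat the split extraction with those.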